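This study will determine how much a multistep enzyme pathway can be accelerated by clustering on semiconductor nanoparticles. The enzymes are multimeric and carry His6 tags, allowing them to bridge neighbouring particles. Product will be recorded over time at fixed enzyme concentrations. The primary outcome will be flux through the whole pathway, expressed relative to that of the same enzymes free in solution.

The obvious design compares one premixed assembly with free enzymes, but this could understate the attainable acceleration. For seven E. coli glycolytic enzymes on CdSe/ZnS nanoplatelets, pathway-order addition exceeds premixing in flux, and reverse addition falls below it. Because findings vary between labs, we will check that ranking here.

We will first set enzyme ratios by simulation from on-particle kinetics and titrate the particles, whose concentration can alter output severalfold.

Four assemblies will each be prepared independently three times: premixed, forward, reverse, and forward with an equal portion of particles before each enzyme. Portioning improves flux with 4 nm quantum dots. Sequential additions will be gently mixed and spaced 10 minutes apart. All arms, including the particle-free control, will share enzyme amounts and a 3-hour dark incubation at 4 °C, and particle totals will match across assemblies. Assays will avoid vigorous shaking.

Each preparation will contribute one flux estimate. We will report every arm and adopt the leading ordered assembly if its advantage over premixing exceeds between-preparation variation.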